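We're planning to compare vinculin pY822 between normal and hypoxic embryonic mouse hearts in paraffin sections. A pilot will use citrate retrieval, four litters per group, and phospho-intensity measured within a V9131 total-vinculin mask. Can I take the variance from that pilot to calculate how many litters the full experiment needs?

Your variance will describe only what one probe admits to the measurement, and probes can miss chemically altered forms. Antithrombin, for example, is used to detect a sulfate modification on sugar chains, yet binds so few arrangements that most can go unseen.

If V9131 is similarly selective, you'll size the experiment around a minority of the signal. In developing mouse heart cryosections, it and V4505 miss the predominant, punctate cytoplasmic pY822 pool, possibly for conformational reasons. After paraffin processing, that's only a suspicion.

Use the pilot to find out. Image whole alpha-actinin-positive cells in single confocal planes, and check whether phospho-signal outside the mask disappears in non-phosphorylatable Y822F tissue or, less decisively, after phosphatase. If it does, discard the mask and calculate litter numbers from background-subtracted whole-cardiomyocyte intensity.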